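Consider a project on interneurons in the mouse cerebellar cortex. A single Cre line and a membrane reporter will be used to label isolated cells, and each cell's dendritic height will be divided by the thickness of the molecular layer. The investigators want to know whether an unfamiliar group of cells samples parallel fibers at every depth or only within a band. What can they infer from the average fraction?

Start with what is measured. The visible fraction equals the natural fraction, T, multiplied by a factor, k, for any effect of the line and its labeling. Averaging more cells estimates k × T more precisely but cannot separate the two.

We cannot simply assume that k is 1. A fly split-GAL4 line shows partial fan-shaped body arbors, with shortening reported in types that are complete elsewhere. For this mouse line, k is an open question.

To examine it, hold T fixed. Take a known layer-spanning type, such as Purkinje cells if the line labels them, and measure it here and in an unrelated line, with one reporter and several mice each. In the ratio of the two mean fractions, T cancels. A ratio clearly below 1 warns that the target may be underestimated.

A ratio near 1 makes general shortening unlikely, but k could differ between types. The target must therefore be measured through another driver or, lacking one, electron microscopy.

Until that reproduces the band, the investigators should model both banded and full-depth sampling and keep the conclusions that follow from each alike.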